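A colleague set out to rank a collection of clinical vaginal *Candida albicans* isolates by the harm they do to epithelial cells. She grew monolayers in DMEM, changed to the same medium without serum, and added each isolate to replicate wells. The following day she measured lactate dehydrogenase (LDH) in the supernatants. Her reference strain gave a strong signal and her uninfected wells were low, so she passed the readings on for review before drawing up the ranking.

Readings like these arise when yeasts grow into hyphae, the hyphae secrete candidalysin, and injured epithelial cells leak LDH. The signal therefore depends on whether the medium lets each strain filament. Serum-free DMEM does so for the unusually filamentous standard reference, but most vaginal isolates remain yeasts or short germ tubes. Her controls can pass while her ranking reflects little more than noise.

She should repeat the infections in RPMI-1640, which supports hyphae and measurable damage in most isolates.

She should plate about 5 × 10⁴ epithelial cells per well of a 96-well plate and let them reach confluence, ideally in RPMI with 10% serum. After overnight serum starvation in RPMI, each well receives 100 µL of fresh serum-free, phenol red-free RPMI. The yeasts follow in another 100 µL of that medium, at one per 100 epithelial cells. For 5 × 10⁴ cells, the suspension is 5 × 10³/mL. Adding serum would be a poor shortcut, as it brings its own LDH and makes even weakly filamenting strains form hyphal clumps.

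After 24 hours at 37°C in 5% CO₂, she should centrifuge gently and assay the supernatants. Relative damage is 100 × (isolate − uninfected)/(reference − uninfected), with both controls taken from the same plate. Clinical isolates typically reach about 10–30%.

A small pilot should establish that uninfected cells tolerate the switch, that hyphae appear and that several isolates reliably rise above background. If the reference stands alone, the conditions are still suspect. Measuring IL-8 instead is unlikely to help, because it also depends on candidalysin. The final ranking should come from damage in independent experiments, since neither symptoms nor hyphal counts predict it reliably.

The pilot matters because the evidence is confined to vaginal isolates on A431 cells, with little documentation of the DMEM damage failure. Whether a heavier inoculum would overcome that failure is unknown.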